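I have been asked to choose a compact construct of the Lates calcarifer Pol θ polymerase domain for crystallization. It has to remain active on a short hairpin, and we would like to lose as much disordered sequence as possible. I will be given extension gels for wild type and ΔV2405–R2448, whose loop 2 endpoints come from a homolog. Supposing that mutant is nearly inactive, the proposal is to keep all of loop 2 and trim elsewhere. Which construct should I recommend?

Keeping the whole loop would preserve disorder that this reaction does not need. The inherited cut also removes R2448 at the hinge that touches the primer, and that single loss accounts for the defect. I need to inspect endpoints against the DNA-bound structure before letting a deletion rule out a region.

Restoring the arginine alone gives ΔV2405–M2447, and cutting only the interior gives ΔP2402–P2441. Both extend hairpins about as well as wild type. I will titrate them beside the original two proteins, then send the better-behaved active one for crystallization screens.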